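Clamp one part of a model in the wrong place, and the other parts bend to meet the data.

Microbiologists encounter this when estimating how strongly nitrogen-processing cells favour one oxygen isotope. That preference should be independent of the labelled water used, yet its estimate can slide as the label strengthens, probably compensating for oxygen swapping that the equations overlook.

Imaging scientists meet it when sizing muscle fibres from water movement. If they lock in too high a value for unhindered diffusion, the program explains the slower movement it sees by narrowing the fibres. Neither result need look like a bad fit.

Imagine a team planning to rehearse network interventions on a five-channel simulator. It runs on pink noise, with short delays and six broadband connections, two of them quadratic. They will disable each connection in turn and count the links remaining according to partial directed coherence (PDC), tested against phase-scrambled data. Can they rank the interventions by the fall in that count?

This ranking also rests on a clamped assumption, with estimates free to bend around it. PDC treats all influence as linear. The quadratic terms resemble the overlooked swapping, and probably get reassigned to other channels. Because false links can spread network-wide and survive scrambling tests, cutting one quadratic connection might seem to dismantle many pathways.

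The effect has not appeared consistently across laboratories, so the team should look for it first. No single setting unclamps PDC, so they need a nonlinear comparison, such as partial mutual information on mixed embedding. That method can falter on frequency-specific coupling, though theirs is broadband. They should score both against the known wiring over about 100 runs per condition, and discard rankings from any method that reports absent links well above the chosen significance level.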